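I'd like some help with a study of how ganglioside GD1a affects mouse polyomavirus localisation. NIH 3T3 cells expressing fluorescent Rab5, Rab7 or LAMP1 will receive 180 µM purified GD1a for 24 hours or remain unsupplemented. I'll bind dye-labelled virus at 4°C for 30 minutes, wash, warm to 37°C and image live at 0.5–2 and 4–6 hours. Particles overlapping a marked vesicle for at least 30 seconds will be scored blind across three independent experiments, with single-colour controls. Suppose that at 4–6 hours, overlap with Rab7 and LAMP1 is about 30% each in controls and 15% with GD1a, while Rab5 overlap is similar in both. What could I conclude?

Overlap depends on the vesicles as well as the virus, so one possibility is that added lipid shrinks late endosomes and lysosomes. However, a virion inside a smaller vesicle still overlaps its marker and moves with it. Halving the score would require about half the occupied vesicles to become undetectable, or much of the control overlap to be accidental despite the 30-second rule. Neither is likely, and lipid loading tends, if anything, to enlarge these compartments.

Extra GD1a could also increase binding and dilute the percentage with particles stranded at the surface. That would require roughly doubling the counted particles, and should dilute Rab5 overlap too. Similar Rab5 overlap argues against this, and against a general failure of uptake.

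The supported conclusion is that GD1a supplementation roughly halves the fraction of virus in Rab7- and LAMP1-positive compartments at 4–6 hours, without detectably changing early endosome association. The two markers label overlapping populations, so their percentages should not be added. The result fits GD1a promoting onward transport to the endoplasmic reticulum, although showing that destination requires an ER marker. Similar late endosome overlap between groups at 0.5–2 hours would favour faster exit over reduced arrival.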